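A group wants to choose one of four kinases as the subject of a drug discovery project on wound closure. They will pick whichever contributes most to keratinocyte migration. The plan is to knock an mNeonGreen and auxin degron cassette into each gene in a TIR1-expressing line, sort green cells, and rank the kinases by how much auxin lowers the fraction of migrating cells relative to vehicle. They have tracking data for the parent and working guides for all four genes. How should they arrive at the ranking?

**1. What could a quick ranking from this plan get wrong?**

It could put the most important kinase last. A fluorescent degron fusion may be partly defective before auxin is added. If migration needs high activity of that kinase, the vehicle cells already behave like a knockdown, and removing the remainder changes little. The blot can show complete depletion, and growth can still respond, while the migration difference disappears. Because each kinase tolerates the tag differently, the order itself can change.

**2. How should the four lines be made?**

Fuse only a linker, a minimal degron and HA to each kinase, since the ranking requires no live imaging of the proteins. This is the choice that matters most. In place of sorting on the fusion, enrich with a separately expressed drug marker or transient fluorescent Cas9, then clone and genotype. Confirm depletion by anti-HA immunoblot, using a time course to set the treatment length.

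**3. What must be measured before a kinase is chosen?**

Run the parent and every tagged line together, with vehicle and with auxin, in the actual migration assay and in at least three biological replicates. Score the fraction moving, since the cells that still move may do so at normal speed. Call the untreated parent P, the tagged line with vehicle V, and the tagged line with auxin I. The tagging cost is 1 − V/P, and the depletion effect is 1 − I/V.

Rank by depletion effect when tagging costs are near zero and auxin leaves the parent unchanged. If V is well below P and I resembles V, leave that kinase unranked until you have shrunk or moved the tag or used an independent perturbation. The evidence that tag size is to blame is thin, and small tags can also do harm, so all four lines need this check.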